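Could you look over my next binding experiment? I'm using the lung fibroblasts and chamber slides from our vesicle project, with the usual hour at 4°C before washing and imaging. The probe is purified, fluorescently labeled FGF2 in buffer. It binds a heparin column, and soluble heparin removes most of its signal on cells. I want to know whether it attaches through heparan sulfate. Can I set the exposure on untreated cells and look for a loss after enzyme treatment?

Yes, go ahead. Extra detector range matters when the probe is a vesicle, because heparan sulfate can obstruct even vesicles that heparin blocks. Removing it can double fibroblast vesicle binding or more, although labs disagree and each pairing needs testing.

Your probe is free FGF2, an established heparan sulfate ligand, so expect a decrease. Set exposure on mock-treated cells, just below saturation. Digest with heparinases I and III, confirm removal by immunostaining, and compare fluorescence per nucleus across independent paired experiments. A drop supports attachment through heparan sulfate.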